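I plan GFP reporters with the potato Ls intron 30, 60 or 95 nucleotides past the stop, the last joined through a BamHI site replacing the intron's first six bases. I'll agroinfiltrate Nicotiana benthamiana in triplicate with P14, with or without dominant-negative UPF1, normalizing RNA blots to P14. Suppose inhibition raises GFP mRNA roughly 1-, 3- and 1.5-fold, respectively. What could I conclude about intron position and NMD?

Comparing positions requires all three introns to be spliced, because splicing deposits the exon junction complex that promotes decay. Could splicing differ enough here to matter? Yes, because replacing the first six bases with GGATCC removes the 5′ splice site, including its essential GT. The 95-nucleotide construct will retain the intron or use a cryptic donor, so it will not have the intended junction.

Its 1.5-fold response could reflect weak NMD from a 3′ UTR lengthened by the retained intron, some cryptic splicing, or noise. Normalizing to P14 corrects none of this. Rebuild it with the BamHI site upstream of an intact donor, and check all three by RT-PCR across the intron, with and without dominant-negative UPF1. Properly spliced, it should respond at least roughly as strongly as the 60-nucleotide version.

Provided the other two splice efficiently, you can conclude that an intron triggers NMD at 60 nucleotides but not at 30, consistent with a threshold near 50. You cannot conclude that NMD weakens at 95.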